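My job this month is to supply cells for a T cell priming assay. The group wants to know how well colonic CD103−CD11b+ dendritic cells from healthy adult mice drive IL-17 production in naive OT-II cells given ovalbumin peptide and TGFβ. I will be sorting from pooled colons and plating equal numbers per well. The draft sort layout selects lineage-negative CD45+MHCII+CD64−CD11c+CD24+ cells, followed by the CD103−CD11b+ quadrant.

Above all, I must split that last quadrant by CD14 and CD26 together before collecting anything. About 30% of it will be CD14+, and that share hides two cell types. The CD26+ ones are dendritic cells that induce Th17 responses. The CD26− ones are atypical macrophages that do so poorly, and they escape exclusion because they lack CD64, F4/80, CD88 and CX3CR1. The draft layout would dilute my wells with them, whereas putting CD14 in the dump would remove Th17 inducers that I want to test.

I will exclude Ly6C+, CD64+ and CD88+ cells upstream and give CD14 its own channel. Alongside staining controls, CD103+ dendritic cells will show me where CD14−CD26+ lies, and conventional macrophages will mark CD14+CD26−. Then I can fill three tubes with CD14−CD26+ dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages, and plate each separately.

These identities rest on one laboratory's steady-state work, so I will check spare cells. The macrophages should be vacuolated and ingest zymosan readily, while both dendritic fractions should phagocytose weakly.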